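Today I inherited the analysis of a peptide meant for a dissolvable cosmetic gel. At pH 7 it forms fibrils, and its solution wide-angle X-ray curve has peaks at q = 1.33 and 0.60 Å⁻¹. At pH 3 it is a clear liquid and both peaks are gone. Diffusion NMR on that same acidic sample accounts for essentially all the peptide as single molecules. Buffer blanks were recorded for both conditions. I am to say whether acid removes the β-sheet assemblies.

The obvious reading is that acid takes the sheets apart. Is there any reason to distrust it here?

A missing strand reflection misleads when the peptide is still assembled. Fibrils can hold their β-sheets in a different packing that shows no 4.7–4.8 Å peak, sometimes with a possible stacking peak near 6 Å instead. If I had aggregates of unknown structure, I would need matched infrared spectra and imaging before saying that sheets were lost.

But the NMR finds essentially all the peptide as single molecules, in the very sample that was exposed to X-rays. That leaves no appreciable population of fibrils to be packed in any way at all. I can do the ordinary analysis.

First, I will correct each curve for transmission and exposure and subtract its own buffer blank. Water scatters strongly at wide angles, so I will check that the subtraction leaves a sensible baseline.

Second, I will normalize for peptide concentration and plot the two curves on the same axes.

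Third, I will convert the neutral sample's peaks using d = 2π/q. The peak at 1.33 Å⁻¹ gives 4.7 Å, which I assign to neighboring strands. The one at 0.60 Å⁻¹ gives 10.5 Å, which I assign to stacked sheets.

Fourth, I will record that neither peak rises above the noise at pH 3, and put the diffusion result next to that observation.

Finally, I will state the concentration, temperature and sample age, since the conclusion applies to those conditions.

My summary will read: "The peptide forms β-sheet fibrils at pH 7. At pH 3 the assemblies are lost and the peptide is dissolved as monomers." The data in hand are enough for that, so I do not need to book further measurements.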